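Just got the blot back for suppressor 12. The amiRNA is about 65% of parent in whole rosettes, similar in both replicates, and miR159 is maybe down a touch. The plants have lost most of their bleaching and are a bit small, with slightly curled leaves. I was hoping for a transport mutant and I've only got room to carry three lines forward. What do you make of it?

It is most likely a weak miRNA biogenesis mutant, so I wouldn't give it a slot yet. Small plants, curled leaves and less amiRNA all point that way, and a one-third drop could remove much of the bleaching if the reporter is near threshold. An effector defect such as weak ago1 comes next. Transport remains possible, since some movement mutants, such as hasty, also have less amiRNA, and a whole-rosette blot can't show where the RNA is.

I'd decide with these checks, in order:

1. Run qPCR for the amiRNA precursor, two or three endogenous pri-miRNAs and targets such as MYB33 and SPL10, using three biological replicates. Raised pri-miRNAs indicate faulty processing, while raised targets alone suggest an effector problem. A drop in just the amiRNA precursor points to transgene expression.
2. Reprobe the blot for miR156 and miR166, since the miR159 change is too slight to trust.
3. Compare the bleaching with hemizygous parent plants. If they have similar or less amiRNA and still bleach well, reduced supply alone can't explain your mutant.
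4. Before dropping it, measure the ratio of amiRNA in receiving to producing tissue (epidermis/vasculature for SUC2, mesophyll/epidermis for ATML1), alongside parent and hemizygous plants. Reduced production alone should barely change it.

A lower ratio suggests impaired movement and earns it a slot, even if endogenous miRNAs are down. If the ratio is normal, bank the seed and move on. Either way, sequencing can check DCL1, HYL1, SE, HEN1, AGO1 and HST. Lines with normal amiRNA levels that still silence in the source cells remain your cleanest candidates.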